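When does a tracking device change the thing being tracked? Cell biologists see it with Parkin, an enzyme that uses its own activity to gather on damaged mitochondria. An inactivated version will gather too if its tag clings to other copies of itself, probably because the molecules then arrive in groups. The activity misleadingly seems optional.

Biochemists see it when a fluorescent dye turns a soluble protein fragment insoluble, even though the dye sits away from the part that binds. That effect is unexplained. The cases needn't share a mechanism to show that a measurement describes the molecule and its label together.

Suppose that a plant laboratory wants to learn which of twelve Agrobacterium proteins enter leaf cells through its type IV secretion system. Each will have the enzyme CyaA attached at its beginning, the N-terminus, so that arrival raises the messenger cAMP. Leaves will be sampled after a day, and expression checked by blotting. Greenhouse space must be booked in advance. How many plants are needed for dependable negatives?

The booking assumes that one labelled version can represent each protein. But a label can change how its carrier behaves, and it does so in every replicate. Here CyaA is the tracking device, and it might prevent export. More plants would then lend greater confidence to a wrong answer.

In macrophage experiments, some proteins are delivered efficiently only when CyaA is on the far end, the C-terminus, even though export signals usually sit there. Proteins with a common domain can need opposite arrangements. Whether this holds in leaves has to be checked, so book for both orientations. Twenty-four fusions, each in normal and secretion-defective bacteria, make 48 groups, or 144 plants at three per group. Add uninfected, reporter-only and known-substrate controls. Judge each fusion separately, and call a negative from only one orientation inconclusive, however well it is expressed.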